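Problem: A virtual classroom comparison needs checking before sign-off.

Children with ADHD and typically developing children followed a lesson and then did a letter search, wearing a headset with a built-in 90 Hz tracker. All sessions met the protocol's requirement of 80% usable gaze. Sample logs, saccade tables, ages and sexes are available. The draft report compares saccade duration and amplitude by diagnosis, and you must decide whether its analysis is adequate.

Cause: Headset gaze data come from cameras that locate the pupil in each frame. When a child wriggles or the headset slips, some frames are marked invalid, and the software builds saccades from what remains. With roughly five frames per saccade, one interruption can end an event early, turn it into two or make it vanish. Children who are harder to track may thus be credited with shorter, smaller saccades. The 80% rule does not prevent this, and neither does a typical loss below 1%.

Remedy: Treat the lesson and the letter search separately.

1. Divide each child's invalid frames by all frames in the analyzed interval, and multiply by 100.
2. Run a rank-sum test of this percentage by diagnosis. Plot duration and amplitude against it.
3. Using each child's mean, fit `outcome ~ diagnosis + age + sex`.
4. Make the decisive check by fitting `outcome ~ diagnosis + age + sex + percent_invalid`, with a continuous slope for loss. Keep this term even though hyperactivity may be the source of the gaps, or camera failures could be counted as eye behavior. Include a random intercept per child only for repeated rows.
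5. Tabulate the diagnosis effect from both models and the loss slope, all with confidence intervals. An effect that shrinks suggests that loss accounts for part of it. A steady effect with a wider interval indicates reduced precision.
6. Look for overlap in loss between the groups. Without it, these data cannot settle the matter.
7. If a few sessions control the fit, repeat it without them or with `log(1 + percent_invalid)`. Removing them does not replace step 4, because the rest may still be unbalanced.

Sign-off: Approve the words "robust to data loss" only for differences that withstand step 4. For the others, state that diagnosis and tracking quality could not be disentangled. Avoid calling them spurious, since more severely affected children may both lose more frames and truly move their eyes differently. The truncation explanation has had little direct testing, so judge the size of the problem from your own paired fits.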